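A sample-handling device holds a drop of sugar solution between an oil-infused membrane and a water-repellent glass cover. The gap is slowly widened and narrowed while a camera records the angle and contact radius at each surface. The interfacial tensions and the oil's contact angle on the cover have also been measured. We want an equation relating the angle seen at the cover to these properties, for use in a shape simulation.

Start with where the oil goes. It can cloak the drop and collect at the cover in a small ridge. Let θog and θod be the angles that its oil–gas and oil–drop interfaces make with the cover, measured through the oil.

Along the cover, these interfaces contribute opposing pulls, γog cos θog and γod cos θod. From a distance they look like one interface, with cloaked tension γ and apparent angle θ. Equating the two descriptions gives

γ cos θ = γog cos θog − γod cos θod.

Complete lubrication sets both oil angles to zero and fixes θ. Partial wetting allows the ridge to pin and θ to vary. Since the membrane end slides easily, the cover's contact line barely moves, and its angle can sweep roughly twice the dry range without plateaus. Dry angles therefore fail too.

Include ridges at both surfaces, obtain γ by pendant drop, and at each height solve

θod = arccos[(γog cos θog − γ cos θ)/γod].

This uses measured angles, so it cannot prove that a ridge exists. Sugar solutions are untested, so check transfer with dyed oil.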